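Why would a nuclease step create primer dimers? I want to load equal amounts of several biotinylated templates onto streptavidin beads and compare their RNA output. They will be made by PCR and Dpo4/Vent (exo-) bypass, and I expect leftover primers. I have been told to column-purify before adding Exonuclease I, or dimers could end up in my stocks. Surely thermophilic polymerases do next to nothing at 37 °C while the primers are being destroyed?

The likely explanation is that Dpo4 stays active at 37 °C. Short matches between primers are more stable there than at the bypass temperature, giving it pairs to extend before the nuclease destroys them. Vent could contribute too.

Direct addition to this mix can yield dimers when primers and dNTPs remain, something learned from routine preparations rather than a controlled experiment. Exonuclease I cuts only single-stranded DNA, so the dimers survive. In your comparison they would inflate the DNA reading, and any carrying biotin would occupy bead sites, so equal measured inputs would not mean equal template.

Removing both polymerases and the dNTPs deals with either culprit. Put each reaction through a silica column immediately after bypass, then restore an exonuclease-compatible buffer with magnesium. Add 0.5 µl of heat-labile Exonuclease I per 100 µl for 4 min at 37 °C, hold on ice while the block heats, and inactivate at 80 °C for 1 min. Purify again, inspect by native and denaturing PAGE, and calculate your bead loading from those final stocks.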